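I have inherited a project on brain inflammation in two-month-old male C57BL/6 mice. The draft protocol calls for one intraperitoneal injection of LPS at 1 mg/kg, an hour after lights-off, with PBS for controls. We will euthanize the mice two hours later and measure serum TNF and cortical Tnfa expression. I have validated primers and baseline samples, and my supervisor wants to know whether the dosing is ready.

Is one injection enough? I would doubt it if we needed fluorescein to cross the blood-brain barrier. In this strain, a single evening dose can go from barely any leak at 3 mg/kg to deaths at 5 mg/kg. For that job I would pilot 2 mg/kg on two successive evenings and measure a day after the second, checking it here because results differ between labs.

But our endpoints are TNF protein and transcript at two hours. Both rise readily after one sublethal injection, and neither requires a leaky barrier. Nothing is pushing me toward a dangerous dose. A second injection would also change the question, since earlier LPS exposure alters the cytokine response to the next.

I will keep the draft as written. I'll weigh the mice, inject once under red light, and stagger the injections so that each collection falls at two hours. Controls will be interleaved with treated animals. Since potency varies by lot, I'll confirm in the first few mice that both readouts rise above PBS.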